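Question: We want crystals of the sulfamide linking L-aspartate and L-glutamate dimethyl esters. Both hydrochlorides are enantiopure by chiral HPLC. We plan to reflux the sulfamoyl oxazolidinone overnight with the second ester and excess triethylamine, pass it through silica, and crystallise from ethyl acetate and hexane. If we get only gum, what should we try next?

Best answer: Most people would blame the starting esters, but your HPLC clears them. Look instead at the long, forcing step that you trust to do one job. Such steps can also alter other susceptible sites, leaving close relatives of the product. PCR does something similar with plant bZIP60: unspliced template yields a little spliced-size product, probably because a hairpin is miscopied.

Your susceptible sites are the α-carbons, probably through reversible deprotonation. You could waste weeks screening solvents on a mixture.

Even under published conditions, this route can give diastereomers, though evidence is limited. Check the carbon NMR, prepared for doubled signals of comparable height. If they appear, change routes. Heat one hydrochloride with 3.3 equivalents of sulfuryl chloride in acetonitrile, without base, for 24 hours at 60 °C to reflux, trapping the acidic gases. Combine the crude sulfamoyl chloride with the other hydrochloride in ice-cold dichloromethane, add triethylamine last, and stir for 30 minutes at room temperature. Recheck the spectrum before trying to crystallise, bearing in mind that even the single diastereomer can remain a thick oil.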